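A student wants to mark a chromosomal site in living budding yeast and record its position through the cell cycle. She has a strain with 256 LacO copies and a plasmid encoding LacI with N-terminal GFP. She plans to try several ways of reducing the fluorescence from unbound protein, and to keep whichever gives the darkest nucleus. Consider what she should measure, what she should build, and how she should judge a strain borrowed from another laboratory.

Nuclei with the same background fluorescence can have very different spot intensities.

**1. Why is darkness alone a poor criterion?**

It says nothing certain about how much label is on the array. Adding the CLN2 PEST degron to her fusion and expressing the stable fusion weakly give about equally dark nuclei, but the degron's spots are approximately 15-fold dimmer. She must measure the spot too.

**2. What should she build?**

She should put degron-free GFP-LacI under the weak REV1 promoter. This keeps the background low and the locus easy to see, whereas a HIS3-driven degron fusion buys its tenfold drop in background at the price of an almost invisible spot.

**3. How should she judge a borrowed strain that has a different degron?**

The penalty may not extend to that degron. She can image it beside a stable version with the same array, tag position and settings, using a few independent transformants and comparing cells matched at her intended low background. If the spots are alike, either will serve. If the stable ones are clearly brighter, she should switch.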